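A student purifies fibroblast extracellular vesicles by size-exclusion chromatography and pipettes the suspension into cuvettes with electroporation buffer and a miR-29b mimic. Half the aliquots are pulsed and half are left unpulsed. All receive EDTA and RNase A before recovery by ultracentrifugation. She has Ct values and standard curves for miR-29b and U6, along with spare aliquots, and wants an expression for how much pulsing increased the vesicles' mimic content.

Begin with what survives digestion. An unpulsed aliquot contains background B, including native miR-29b and residual mimic. A pulsed aliquot also contains loaded cargo L, so their ratio is about (L + B)/B.

When vesicles are pulsed on antibody-coated beads, mimic adsorbs to the beads and partly resists RNase. That enlarges B, drives the ratio toward one, and calls for blocking with poly(A) before cargo is added. These vesicles, however, came off a size-exclusion column and were pulsed in suspension. There is no bead surface contributing to B, so the ordinary comparison applies. She should keep adding mimic directly and omit carrier, which can lower measured loading in free vesicles.

The calculation follows from how PCR amplifies.

1. Obtain each assay's per-cycle amplification factor from the slope of Ct against log10 input: E = 10^(−1/slope). Perfect doubling gives E = 2.
2. A starting amount N reaches a fixed threshold T when N × E^Ct = T. Hence N = T × E^(−Ct).
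3. Divide the pulsed amount by the unpulsed amount. T cancels, leaving E^ΔCt, where ΔCt is the unpulsed Ct minus the pulsed Ct.
4. Recovery varies between tubes and scales both RNAs, so divide by the corresponding reference ratio. This gives enrichment = E_miR^ΔCt_miR / E_U6^ΔCt_U6, assuming that pulsing leaves U6 per vesicle unchanged.
5. Calculate this for each independent preparation, pairing aliquots that were processed and stored alike, and report the spread.

A value reproducibly above one means that pulsing increased the RNase-protected mimic. As in any vesicle electroporation, some protection could come from pulse-induced aggregates, so she should treat spare aliquots with nuclease, with and without detergent. Enclosed RNA should disappear once the membranes dissolve. If it does, she can report the enrichment from her existing data as loading.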